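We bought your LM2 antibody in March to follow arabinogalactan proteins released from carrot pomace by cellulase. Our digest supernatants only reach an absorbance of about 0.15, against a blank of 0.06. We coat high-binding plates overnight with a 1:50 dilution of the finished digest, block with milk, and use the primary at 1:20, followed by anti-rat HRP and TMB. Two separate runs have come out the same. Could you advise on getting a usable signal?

The likeliest problem is poor coating, because cellulase protein and released pectin compete with arabinogalactan proteins for the plastic. Try coating at 1:10, 1:50, 1:250, 1:1,250 and 1:6,250 in PBS. A signal that rises with dilution indicates competition, while one that is highest at 1:10 suggests too little antigen.

On the same plate, include a no-enzyme pomace extract, gum arabic at 10 µg/mL, and gum arabic mixed into a heat-inactivated, cooled portion of your 1:50 digest. If the digest suppresses the gum arabic signal, dilute further or use less enzyme.

Crude cellulases can also have side activities that remove the glucuronic acid-containing epitope recognised by LM2. To check, incubate gum arabic with active and boiled enzyme. Loss with active enzyme alone calls for a shorter digest or a purer cellulase.

Heating clarified digests at 95 °C for 10 minutes prevents digestion during coating, but heat can lower soluble arabinogalactan signal in raw grass extracts, probably by precipitating protein-linked glycans. Carrot may differ, so first compare heated and unheated no-enzyme extract. If heating costs signal, chill the digests, spin cold and freeze until coating.

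If gum arabic alone is weak, confirm that your secondary recognises rat IgM, try LM2 at 1:10, keep azide out of the HRP step, and read at 450 nm after stopping with acid. Should it stay weak, send us the lot number and control readings. If only the digests remain low, try 1 µL spots on nitrocellulose, which has a much higher binding capacity.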